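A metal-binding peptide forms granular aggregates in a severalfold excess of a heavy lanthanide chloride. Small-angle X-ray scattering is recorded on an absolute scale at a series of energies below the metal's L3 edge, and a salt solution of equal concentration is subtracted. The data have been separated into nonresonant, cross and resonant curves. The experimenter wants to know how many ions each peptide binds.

**What would a homogeneous peptide–metal sphere count?**

It would count all metal enriched in the aggregate as bound. The blank cannot remove salt accumulated there, so the ratio may be about ten times too large. Adding chloride for charge balance still leaves every metal ion assigned to peptide.

**What should be fitted instead?**

Use spheres containing peptide·Lnₓ, a separate LnCl₃ phase and water. Each solute's volume fraction, density and formula mass give nᵢ = φᵢdᵢN_A/Mᵢ. With electron counts Zᵢ, calculate Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water and n_Ln = xn₁ + n₂. Fit the three curves jointly as Δρ²P, Δρ·n_Ln·P and n_Ln²P, where P is the sphere population's scattering at unit contrast. Only x represents binding.

**Does a good fit settle the number?**

It does not, because the salt is inferred and both phases have the same form factor. Scan chi-squared against x while refitting within plausible density and fraction limits. Measure washed, redispersed pellets by ICP-OES and ultraviolet absorbance, and favor that metal-to-peptide ratio if the scan is flat.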